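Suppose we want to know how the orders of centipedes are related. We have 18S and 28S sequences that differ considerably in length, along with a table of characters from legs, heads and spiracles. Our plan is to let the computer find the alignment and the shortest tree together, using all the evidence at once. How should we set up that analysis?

Lock the positions that secondary structure can align, and let the search align only what remains ambiguous. When everything is free, the alignment itself can depend on your anatomical table. In arachnids and their relatives, swapping tables can even erase a well-supported molecular clade. There, the complete structural procedure is faster and, with equal costs, steadier across tables, though not demonstrably more accurate. Centipedes are another group, so run the combined search locked and unlocked, then repeat with a second table. Any clade that comes and goes with the table stays an open question.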